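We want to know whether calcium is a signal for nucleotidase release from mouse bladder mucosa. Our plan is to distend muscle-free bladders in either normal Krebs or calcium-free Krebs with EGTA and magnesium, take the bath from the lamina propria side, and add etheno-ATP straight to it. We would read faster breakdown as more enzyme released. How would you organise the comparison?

Equalise the assay buffers first. Your calcium-free solution itself makes these enzymes degrade ATP faster and ADP more slowly, so unchanged release could look like increased release. Experience varies between labs, so check this by splitting normally collected enzyme between the two solutions and testing etheno-ATP and etheno-ADP in separate tubes. AMP formed from ATP will not reliably reveal the slowed step. For the release experiment, wash every bath identically into normal Krebs on 10 kDa filters, and compare the groups there with each substrate on its own.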